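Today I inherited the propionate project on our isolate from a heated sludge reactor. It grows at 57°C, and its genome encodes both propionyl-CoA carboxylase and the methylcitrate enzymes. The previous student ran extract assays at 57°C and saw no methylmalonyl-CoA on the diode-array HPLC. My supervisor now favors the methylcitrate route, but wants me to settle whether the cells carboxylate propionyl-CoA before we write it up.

I should assay for [¹³C]methylmalonate formed from [¹³C]bicarbonate before anything else. At 57°C the extract may split methylmalonyl-CoA nearly as fast as it is made, and the old HPLC method only sees compounds carrying CoA. I cannot count on succinate either, as the mutase may never get its substrate.

My reactions will contain extract, propionyl-CoA (1 mM), NaH¹³CO₃ (40 mM), and ATP, MgCl₂ and dithioerythritol (5 mM each) in Tris (100 mM, pH 7.8). I will run them at 57°C, omit ATP and propionyl-CoA in turn, and stop samples at 0, 5 and 10 minutes.

Hot acid risks decarboxylation, so I will simply dry under nitrogen. The residues then get MTBSTFA and anhydrous acetonitrile, 1:1, for 30 minutes at 70°C before GC-MS. Standards must separate methylmalonate from succinate by retention time, because their masses match. From methylmalonate's m/z 290 signal I will deduct natural M+1, roughly 0.24 times m/z 289, checked against unlabeled material. A growing remainder confined to complete reactions means activity, though I cannot quantify it without recovery and the other product pools.

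The precedent is slim, so I also need the decay constant k of authentic thioester in our hot extract. Under steady production, (1 − exp(−kt))/(kt) gives the share the HPLC could have seen. A stable spike would send me looking for another fault, while loss without methylmalonate would send me downstream.

Then I will test living cells, feeding propionate of which 10% is uniformly ¹³C-labeled and examining alanine and aspartate from protein. Plentiful M+3 alanine would favor methylcitrate, which delivers the three carbons intact to pyruvate. Mostly M+1 and M+2 in both would fit carboxylation with extensive citric acid cycle turnover. I will confirm with extract activities and comparative proteomics, since having the genes does not establish their use.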